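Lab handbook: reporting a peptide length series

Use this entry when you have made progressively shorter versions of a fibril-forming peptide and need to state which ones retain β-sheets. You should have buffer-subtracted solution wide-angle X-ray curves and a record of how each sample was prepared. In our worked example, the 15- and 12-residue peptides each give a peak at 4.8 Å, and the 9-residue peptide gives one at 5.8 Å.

1. Record "different packing, β-sheets not excluded" for the shortest peptide, because β-sheet fibrils can lack the 4.8 Å reflection.
2. List 5.8 Å as possible sheet stacking, since sheets can lie closer than 8–12 Å. Precedents are few, and confirmation requires aligned-sample diffraction.
3. Measure a matched, trifluoroacetate-free sample by infrared in D₂O, and image it by cryo-electron microscopy, because the peak cannot settle conformation. A strong, narrow 1620 cm⁻¹ band plus fibrils establishes β-sheet fibrils. Without the band, consider other conformations.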